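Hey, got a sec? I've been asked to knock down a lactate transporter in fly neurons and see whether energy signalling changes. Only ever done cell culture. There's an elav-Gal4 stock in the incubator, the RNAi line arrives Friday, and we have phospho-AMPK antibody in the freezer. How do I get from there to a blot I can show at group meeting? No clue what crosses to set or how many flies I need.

Cross elav-Gal4 virgins to RNAi males and blot the offspring's heads, allowing about four weeks.

- Start collecting virgins now, within eight hours of emergence. Have a fly colleague show you how to spot them and balancers.
- Set three vials per cross at 25°C, each with eight virgins and four males. For controls, cross the driver to a matched GFP or luciferase hairpin (order it today), ideally two unrelated hairpins, and the RNAi background stock. Also cross RNAi males to w1118.
- Remove parents after four days. Offspring emerge around day ten. Age non-balancer females five days.
- Snap-freeze three batches of 20 per genotype and vortex to detach heads.
- Grind each batch in 60 µL sample buffer with phosphatase inhibitors, boil, and load 15 µL.
- Block in BSA, probe for phospho-AMPK (about 65 kDa), and normalise to fly-reactive total AMPK or tubulin.

Confirm knockdown by qPCR. Judge your effect against the driven control hairpins on the same gel, because expressing any hairpin in neurons may itself raise phospho-AMPK.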